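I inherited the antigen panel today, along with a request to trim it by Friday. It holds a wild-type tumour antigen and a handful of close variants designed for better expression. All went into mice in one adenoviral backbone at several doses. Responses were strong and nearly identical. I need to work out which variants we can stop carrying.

I can't cut any yet, because this vector could be flattering the poorer designs. Lower doses needn't help if fewer cells each still make plenty of antigen. That's only a hypothesis, but I can check for hidden differences.

I'll propose a prime and boost with 1.5 µg of mRNA in lipid nanoparticles, about ten mice per group, after confirming that wild type responds modestly. Anything meant to act in antigen-presenting cells also goes into human dendritic cells. I'll cut variants only when those confidence intervals exclude a worthwhile gain too.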